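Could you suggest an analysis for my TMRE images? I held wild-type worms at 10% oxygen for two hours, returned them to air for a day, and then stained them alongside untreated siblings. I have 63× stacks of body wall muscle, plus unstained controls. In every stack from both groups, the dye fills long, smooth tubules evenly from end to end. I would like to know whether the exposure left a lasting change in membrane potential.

Most people would start with mean mitochondrial TMRE intensity, and that is right for your images. It can mislead after severe hypoxia, when protein aggregates take up the dye as bright puncta and may mask depolarization. Your tubules are evenly stained in both groups, so there is nothing to exclude. Subtract the background measured in unstained worms, outline mitochondria generously enough to keep dim ones, and average within those outlines on in-focus slices. Then express each animal's value relative to the untreated siblings imaged that day.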